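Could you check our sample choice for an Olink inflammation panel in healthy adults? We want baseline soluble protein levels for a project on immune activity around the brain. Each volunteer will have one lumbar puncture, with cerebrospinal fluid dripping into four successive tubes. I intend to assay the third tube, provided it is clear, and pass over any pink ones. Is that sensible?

Yes, it is. Preferring the cleanest tube can mislead when healthy neck lymph nodes are sampled by capillary-action needle aspiration. There, the first flush from a second pass into the node gives the richer and more consistent protein profile, and blood carryover alone does not explain it.

Your tubes will all come from one needle placement in a fluid space. There is no repeat pass through tissue whose proteins you want. Blood introduced by the puncture is simply contamination, and because plasma contains far more protein than cerebrospinal fluid, a little can inflate many readings.

Collect the same volumes in the same order from everyone, using polypropylene tubes. Blood from a traumatic tap usually diminishes in successive tubes, so the third is a reasonable choice. Record its appearance and get a red cell count before spinning, since slight contamination is invisible. Centrifuge promptly, aliquot the supernatant and freeze it at −80°C. Set your red cell exclusion limit in advance, and go ahead with the clear third tube.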